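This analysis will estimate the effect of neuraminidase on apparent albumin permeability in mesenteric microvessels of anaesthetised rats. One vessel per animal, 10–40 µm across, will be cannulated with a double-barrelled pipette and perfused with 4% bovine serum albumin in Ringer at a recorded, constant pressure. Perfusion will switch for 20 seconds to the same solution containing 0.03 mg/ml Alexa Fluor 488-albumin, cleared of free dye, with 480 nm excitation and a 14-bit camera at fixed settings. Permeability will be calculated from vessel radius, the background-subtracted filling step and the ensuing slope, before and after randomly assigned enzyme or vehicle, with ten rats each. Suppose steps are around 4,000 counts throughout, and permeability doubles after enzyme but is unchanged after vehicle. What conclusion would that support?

The calculation divides the rate of fluorescence accumulation by the filling step and multiplies by half the radius. Tracer concentration and camera gain cancel as long as the signal is proportional to the amount of tracer, so that is the first thing to examine.

Your labelled albumin is about 0.45 µM. Even with five dyes per molecule, absorbance across a 40 µm vessel would be roughly 0.001, about a hundredfold below where inner filtering matters. Labelled molecules are too far apart to quench one another, and any quenching between dyes on the same albumin is a fixed brightness factor that cancels. A 4,000-count step is about a quarter of the camera's 16,383-count range, leaving ample room with an ordinary background. Producing a false doubling would require something like a halving of the recorded step, whereas your steps stay constant. Nonlinearity is therefore not a credible explanation.

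Apparent permeability also includes albumin carried by filtration, so a pressure rise could increase it without any change in the wall. However, you hold pressure and perfusate albumin constant, and the vehicle group covers drift from cannulation, illumination and time. Greater filtration through an enzyme-altered wall could contribute, but that would be part of the effect you set out to measure.

The result would support the conclusion that neuraminidase treatment roughly doubles apparent albumin permeability in these microvessels at the pressure used. Report the after-to-before ratio relative to vehicle, with its confidence interval. This is consistent with sialic acid residues in the endothelial glycocalyx helping to restrict albumin passage. Locating the effect there specifically would need evidence of sialic acid removal, and separating diffusion from convection would need measurements at several pressures, but neither is required for the main conclusion.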